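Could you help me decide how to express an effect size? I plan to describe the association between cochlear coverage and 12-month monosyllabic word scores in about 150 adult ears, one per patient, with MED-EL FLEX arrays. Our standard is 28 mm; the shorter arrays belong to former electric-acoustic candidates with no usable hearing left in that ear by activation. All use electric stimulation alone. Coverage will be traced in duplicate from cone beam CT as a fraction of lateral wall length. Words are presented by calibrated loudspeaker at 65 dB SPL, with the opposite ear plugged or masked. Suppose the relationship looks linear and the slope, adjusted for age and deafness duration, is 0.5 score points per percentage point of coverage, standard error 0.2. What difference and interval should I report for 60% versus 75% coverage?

Rescaling a slope works for a continuous measurement with a roughly linear relationship across the values being compared. Word scores are bounded, so crowding near 0 or 100% could spoil that, but your relationship looks linear and the predicted change is modest. Both coverage values also need to lie within your data. For a lateral wall of roughly 35 mm, 60% and 75% correspond to about 21 and 26 mm, which is plausible for your shorter and standard arrays.

The other consideration is that array length was chosen clinically. In a typical mixed cohort, ears with short arrays may score better because they still hear low frequencies acoustically, which would flatten the coverage slope. That requires audible, useful speech information through the acoustic route. Your former electric-acoustic candidates had no usable hearing by activation, everyone uses electric stimulation alone, and the opposite ear is plugged or masked, so that contribution should be negligible at 65 dB SPL. Their better hearing before surgery could leave some advantage in neural health or auditory experience. Adjusting for deafness duration captures part of this, and any remaining advantage would tend to reduce a positive slope. It is a reason to keep the word association, as you intend, and it does not alter the calculation.

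The contrast is 15 percentage points of coverage, so the difference is 15 × 0.5 = 7.5 score points, with a standard error of 15 × 0.2 = 3.0. Using a t multiplier of about 1.98 gives a 95% confidence interval of 1.6 to 13.4. You could write: "After adjustment for age and duration of deafness, 75% versus 60% cochlear coverage was associated with a mean 12-month word score 7.5 percentage points higher (95% CI 1.6 to 13.4)."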